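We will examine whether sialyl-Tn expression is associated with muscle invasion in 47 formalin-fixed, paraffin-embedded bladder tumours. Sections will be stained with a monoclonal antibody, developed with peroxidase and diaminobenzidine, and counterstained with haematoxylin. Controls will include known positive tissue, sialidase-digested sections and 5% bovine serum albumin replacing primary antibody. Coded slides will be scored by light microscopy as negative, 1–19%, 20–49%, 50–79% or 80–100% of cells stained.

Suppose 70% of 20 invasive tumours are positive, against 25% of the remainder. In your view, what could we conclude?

Your figures correspond to 14 of 20 invasive tumours and about 7 of the other 27. That is a difference of roughly 45 percentage points, with an odds ratio near 7, an approximate 95% confidence interval of 2 to 24, and a p value below 0.01.

I would first consider whether the staining could be misleading, since invasive tumours often contain more necrosis and inflammation, which can give nonspecific or endogenous peroxidase signal. This would have to turn several invasive cases falsely positive to erase the difference. Your no-primary control would expose peroxidase background, and loss of staining after sialidase supports recognition of a sialylated epitope. Sialyl-Tn also survives routine fixation and embedding well, so with those controls behaving, an artefact of this size is unlikely.

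Grade is the other consideration. Muscle-invasive tumours are nearly all high grade, whereas the remainder probably include many low-grade lesions. That could account for a good part of the relationship, but it would affect whether sialyl-Tn adds information beyond grade, leaving the association itself intact.

You could reasonably conclude that sialyl-Tn expression is associated with muscle invasion in this series, being nearly three times as frequent in invasive tumours, although the size of the effect is imprecise. Report the counts and your positivity threshold, with the percentage categories as supporting detail. The result would not establish that sialyl-Tn causes invasion, predicts later progression or is independent of grade.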